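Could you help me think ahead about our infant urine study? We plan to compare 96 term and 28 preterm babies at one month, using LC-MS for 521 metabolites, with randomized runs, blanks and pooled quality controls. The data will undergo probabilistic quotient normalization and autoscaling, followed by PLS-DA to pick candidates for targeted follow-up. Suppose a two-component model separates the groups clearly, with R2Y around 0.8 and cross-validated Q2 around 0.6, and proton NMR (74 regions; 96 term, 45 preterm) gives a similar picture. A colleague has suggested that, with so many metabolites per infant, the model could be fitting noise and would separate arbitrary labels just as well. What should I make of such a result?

Your colleague is right that 521 metabolites in 124 infants can give a convincing score plot and a high R2Y even with arbitrary labels. Q2, however, measures prediction of infants left out of the fit, and shuffled labels would typically give values near or below zero. Reaching 0.6 by chance with two components and these numbers is very unlikely, provided metabolites were not preselected using the labels. A permutation test will document that. The NMR agreement adds reassurance because it uses only 74 variables, although the infants overlap. I would read this as a real difference between the groups' urine profiles and take the strongest, most stable contributors into targeted follow-up.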